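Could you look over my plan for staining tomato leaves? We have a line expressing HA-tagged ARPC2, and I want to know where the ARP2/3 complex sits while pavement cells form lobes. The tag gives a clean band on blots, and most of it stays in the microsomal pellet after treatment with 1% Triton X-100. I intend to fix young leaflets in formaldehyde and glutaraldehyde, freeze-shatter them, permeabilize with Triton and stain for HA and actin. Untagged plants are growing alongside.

Your Triton-resistant pellet stands out because it invites false confidence. ARP2/3 can withstand 1% Triton in microsomes and still wash out of aldehyde-fixed leaf cells, leaving them nearly blank. Anchor it with the amine-to-thiol crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) both before and during fixation. It will then tolerate dilute Triton. Switching to saponin is not an established substitute.

Make PEM from 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Dissolve MBS in dry DMSO and dilute it at the last moment. Exclude Tris, glycine and thiols from both fixatives, since they consume it. Work at room temperature unless stated otherwise.

1. Soak leaflet pieces for 20 minutes in PEM containing 400 µM MBS and 0.05% Triton, with no aldehyde. This is the crucial addition to your plan.
2. Transfer them for one hour to PEM containing 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
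3. Give two 10-minute washes in PEM with 0.05% Triton.
4. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks.
5. Shake gently for one hour in PBS with 0.1% Triton.
6. Give two five-minute washes in PBS with 0.05% Triton and 50 mM glycine.
7. Apply primary antibodies in that buffer overnight at 4°C, then wash and add secondaries as usual.

Support for MBS is qualitative and may not carry over to tomato, so image samples prepared with and without it, plus your untagged plants, at identical settings. Actin staining without HA suggests extraction, whereas a cell lacking both probably never cracked open.

Look for granular staining, a nuclear pool and brighter puncta in vacuolated pavement cells, as cells with dense cytoplasm stain unreliably. A punctum touching an actin bundle in a lobe does not prove that nucleation is occurring there.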